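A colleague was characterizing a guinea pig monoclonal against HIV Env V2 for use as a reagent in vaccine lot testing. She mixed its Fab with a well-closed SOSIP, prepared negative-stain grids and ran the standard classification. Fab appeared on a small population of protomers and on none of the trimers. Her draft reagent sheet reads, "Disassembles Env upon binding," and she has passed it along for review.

Offer the Fab a stabilized trimer lacking the N156 glycan before accepting that description, provided N156 loss improves neutralization. Closed Env hides some V2 surfaces behind adjacent protomers. In the occluded-open state, those protomers rotate outward while remaining assembled, with V1V2 still over V3. Loosening the apex can therefore reveal complexes that her antigen would miss.

1. Establish the antibody's preference. Look for strong tier 1 and weak tier 2 activity, strand C dependence and, above all, greater potency without N156, sometimes by roughly 100-fold. Canonical apex broadly neutralizing antibodies favor closed Env and are poor candidates.

2. Reconstruct the existing Fab-protomer particles and overlay them on closed and occluded-open models. Collisions confined to the closed model argue for a more open antigen.

3. Build N156Q, preserving N160 and the other stabilization. Test PGT145 binding before affinity purification, as some N156 mutants bind it poorly and form more non-native particles. If binding is weak and 2G12 binds, consider that column instead. Either way, run size exclusion and see intact trimers by EM before introducing Fab.

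4. Begin with 36 µg of Fab and 10 µg of trimer in 100 µL, held at 22°C overnight. Dilute the mixture, give it five minutes in 0.08% glutaraldehyde, quench with Tris, then concentrate and stain.

5. Compare the new map with both models. The Fab-protomer reconstruction should fit with an unchanged epitope and approach angle.

6. Image the matched parent with Fab to assess the glycan's role, and the mutant by itself for spontaneous opening. Bound structures alone cannot distinguish captured from induced opening.

This approach rests on low-resolution work with a few macaque Fabs, and strain may contribute. If no complexes appear, she should try another Env background with the same quality checks. Meanwhile, the sheet should say only that binding was seen on protomers.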